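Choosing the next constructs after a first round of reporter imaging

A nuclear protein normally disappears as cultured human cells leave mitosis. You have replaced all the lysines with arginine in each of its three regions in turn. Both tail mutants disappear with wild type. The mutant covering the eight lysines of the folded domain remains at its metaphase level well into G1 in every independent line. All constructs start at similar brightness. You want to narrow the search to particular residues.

Subdivide the folded-domain block in the usual way.

Regional mutants can mislead when a heavily substituted domain still disappears and is crossed off for that reason. Other changes in such a block may have canceled a stabilizing one. Your folded-domain mutant persists fully, so its effect has plainly survived the accompanying substitutions. You have a positive block to work from and no need to rebuild the first round.

1. Divide the eight lysines into two groups of four and mutate each group in the full-length reporter. If ubiquitination data favor one residue, make the division that residue versus the other seven.
2. Verify the sequences and establish independent lines. Run wild type and the eight-site mutant alongside them. Use inducible expression if the persistent protein interferes with growth.
3. Record abundance before mitotic exit and at a stage when the protein is normally stable, so that you compare later signal with the right starting level.
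4. Align cells by anaphase onset and score the fraction retaining signal at a fixed time afterward. Report each line separately, and disregard faint persistence that most lines do not reproduce.
5. Keep dividing whichever group persists. Finish by comparing the suspected residue alone with all the other substitutions from the original block. If only the single mutant persists, you have localized the effect.
6. If neither group persists, test small combinations drawn from both. Several lysines may be able to stand in for one another.
7. Check that the final mutant localizes normally. If it binds chromatin, compare its recovery after photobleaching with wild type to exclude retention through tighter binding.

Report the residue or set as required for timely loss of the reporter. To state that ubiquitin attaches there at mitotic exit, obtain direct biochemical evidence from cells at that stage.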